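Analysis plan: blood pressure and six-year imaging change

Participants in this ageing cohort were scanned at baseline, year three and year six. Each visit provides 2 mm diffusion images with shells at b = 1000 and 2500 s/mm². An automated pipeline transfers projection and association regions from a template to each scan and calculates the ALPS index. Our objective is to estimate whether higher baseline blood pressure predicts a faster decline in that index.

Template regions will be screened for left–right crossing fibres, which elevate Dxx even where direction colour and fractional anisotropy (FA) appear normal. Using participants as their own controls does not remove this bias, because gradual loss of those fibres would itself register as a falling index.

We will fit tensors to the lower shell and produce colour FA maps with voxels set to black wherever the middle eigenvalue exceeds 1.8 times the smallest. Because support for this threshold is narrow, we will confirm on pilot data that it marks recognised crossings and preserves coherent tracts before locking it.

A reader blinded to visit and blood pressure will inspect all four 2 × 2 voxel regions at ventricle-body level. Any that includes a black voxel or lesion will be relocated within its band.

The same mixed model will be fitted to original and relocated measurements, and both will be reported. A weaker association after relocation will suggest a contribution from tract structure without proving it, since screening may also exclude true perivascular signal. Crossings under about 50° will escape detection, and we will not equate either outcome with glymphatic clearance.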